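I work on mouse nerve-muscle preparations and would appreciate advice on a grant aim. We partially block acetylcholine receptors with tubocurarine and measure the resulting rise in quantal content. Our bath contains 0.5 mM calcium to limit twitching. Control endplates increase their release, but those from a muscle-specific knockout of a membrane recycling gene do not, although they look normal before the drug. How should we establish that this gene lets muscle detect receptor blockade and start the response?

First find out whether the defect survives at physiological calcium. At fly junctions, a muscle manipulation can spare baseline transmission and abolish compensation in low calcium, yet allow it at 1.5 mM. That evidence comes from one pathway and the mechanism is unknown, so it needs testing directly in your mice.

1. Record both genotypes, with and without tubocurarine, at about 1.5 mM calcium or your preparation's accepted physiological value. This is the decisive experiment. Keep magnesium constant, prevent contraction identically in all groups, and use two-electrode voltage clamp, because large endplate potentials add nonlinearly and can mask deficits.

2. Obtain quantal content by dividing mean evoked current by mean miniature current. Judge each treated group against its own untreated genotype. With miniatures at half size, complete compensation means twice the quantal content. Examine baseline release again, as it may now be reduced.

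3. If the knockout behaves differently in the two baths, test 0.7 and 1.0 mm intermediate calcium steps in mM terms, that is, 0.7 mM and 1.0 mM. Recovery may begin sharply, and its threshold could differ from that in flies.

4. Apply the blocker in low calcium, change to physiological calcium, and record at once. Keep tubocurarine present because it washes out. Speed matters, since a delay could allow fresh induction in the new bath. Full compensation argues that the muscle had already detected the blockade.

5. Cross-check with a chronic reduction in receptor function if you have a suitable model, as fly researchers do with GluRIIA mutants. Compensation revealed only by higher recording calcium again implicates expression.

If compensation recovers and the bath change supports intact induction, build the aim around why expression becomes calcium-sensitive. If knockouts fail everywhere while controls succeed, the gene is required across that range, but detection is only one possible explanation. For now, write that compensation is absent at 0.5 mM, with induction and the physiological requirement still untested.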